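Very low plasma arginine looks, at first glance, like a deficient mouse. But blood held on ice can lose most of it within two hours, probably through continuing conversion to ornithine by the enzyme arginase.

Likewise, worms opened by slow, warm digestion can yield plenty of RNA, but in fragments, probably because nucleases act before being disabled. Both samples change after collection because their chemistry hasn't been stopped.

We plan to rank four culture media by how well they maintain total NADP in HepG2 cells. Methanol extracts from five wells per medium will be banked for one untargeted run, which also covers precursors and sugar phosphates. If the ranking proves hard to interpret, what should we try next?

The parts match as follows.

| Case | Vulnerable material | Interval |
|---|---|---|
| Blood | Arginine | Holding |
| Worm | RNA | Digestion |
| Cells | NADP+, NADPH | Extraction, banking |

The cofactors probably decay and interconvert, perhaps differently for each medium, so the best could appear worst.

Untargeted data can misstate even the direction of an NADP difference. Compare the ranking with the precursors and sugar phosphates, then grow fresh cells, since recalibrating banked extracts restores nothing. Use cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After three minutes on ice, add 9 µL of 15% ammonium bicarbonate per 100 µL. Spin cold, run targeted LC-MS that day, and rank by summed cofactors per protein, provided that spike recovery is comparable across media.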